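I could easily have read a mutation that recreates an ancient protein's new function as the historical cause. But sparse sampling can merge several later origins into one early change, and alternative reconstructions from those sequences inherit the mistake.

Bacterial classification has a similar trap. Different tree-building methods can agree on the wrong genus because all use one faulty sequence alignment. In both cases, confirmation never touches the weak step.

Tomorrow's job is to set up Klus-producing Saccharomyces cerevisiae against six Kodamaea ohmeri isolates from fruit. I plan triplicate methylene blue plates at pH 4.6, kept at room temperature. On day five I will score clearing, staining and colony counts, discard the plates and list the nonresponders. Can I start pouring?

My three scores resemble trees from one alignment: each assumes that responding means dying or ceasing to grow. My list could therefore be too long. Better input data repair the sequence analyses, but I need another kind of observation.

K. ohmeri can form a late, raised white halo of elongated cells around Klus producers with no clearing, blue stain or significant viability loss. Whether my isolates do is unknown.

First I'll cure the producer with about 5 µM cycloheximide, confirming loss of satellite RNA and killing. That derivative goes on every plate. I'll try reading every two days for two weeks, an untested schedule, and compare elongated-to-normal cell ratios beside both spots and far away before listing any isolate.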